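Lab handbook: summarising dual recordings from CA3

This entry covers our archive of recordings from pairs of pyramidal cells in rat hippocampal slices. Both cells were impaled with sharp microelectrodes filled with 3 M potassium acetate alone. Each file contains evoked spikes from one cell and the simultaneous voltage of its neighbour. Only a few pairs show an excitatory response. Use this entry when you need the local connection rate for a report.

These data arise when a spike in one impaled cell releases transmitter onto another. Patch pipettes carrying ATP and GTP may mask such responses by spilling solution on approach. Our electrodes contained neither nucleotide, so analyse the files normally.

1. Keep stable directions with reliable spikes, because poor recordings hide responses.
2. Average the sweeps and count short-latency EPSPs, because single sweeps are noisy.
3. Divide connections by tested directions, without correction, because each direction is one opportunity to connect.
4. Give intervals clustered by animal, because pairs from one rat are related.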